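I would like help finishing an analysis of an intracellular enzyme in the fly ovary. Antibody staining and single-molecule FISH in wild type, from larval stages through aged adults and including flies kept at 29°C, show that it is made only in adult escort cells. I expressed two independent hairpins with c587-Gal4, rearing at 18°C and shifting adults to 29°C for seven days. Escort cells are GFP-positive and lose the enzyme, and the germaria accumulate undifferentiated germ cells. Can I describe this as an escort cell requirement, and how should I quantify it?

Yes, an escort cell requirement is the appropriate reading. Attribution with c587 gets difficult when the target is also made in cap cells, because RNAi can deplete it there without any visible GFP. Your expression data settle that question. Within the ovary, only adult escort cells make the transcript and protein, so any hairpin in cap cells, early follicle cells or larval precursors has none of this target to remove.

Go ahead with an ordinary knockdown analysis.

1. Raise both knockdown genotypes alongside the driver crossed to a control hairpin, and include each target hairpin without the driver. Match age, food and temperature schedule.

2. Stain the genotypes together and image them with identical settings. Outline escort cells without using the enzyme channel, so that you do not overlook the most depleted ones.

3. Calculate the fraction remaining as (knockdown escort intensity − background) / (control escort intensity − background). Report it separately for each hairpin. Germ cells do not make this enzyme, so they cannot serve as a positive staining reference.

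4. Stain for Vasa and Hts, and count single germ cells with round spectrosomes while blind to genotype. Record those touching cap cells separately from those farther away, and note whether cysts with branched fusomes still form.

5. Sample several females from independent crosses. Summarize by female, or use a model that accounts for germaria coming from the same animal, and report the difference from controls with a confidence interval.

6. Check that both hairpins give the same kind of defect, which argues against an off-target effect.

If the counts support what you have seen, write that the enzyme is required in escort cells for normal germ cell differentiation. Show the wild-type expression pattern beside the knockdown, since it supports that assignment. You do not need an additional driver to exclude cap cells.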